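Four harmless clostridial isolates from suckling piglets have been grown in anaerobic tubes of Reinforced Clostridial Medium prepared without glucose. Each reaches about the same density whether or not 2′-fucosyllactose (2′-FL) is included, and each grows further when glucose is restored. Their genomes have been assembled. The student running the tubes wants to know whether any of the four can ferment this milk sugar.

Each density reflects growth on background nutrients plus whatever sugar use the broth permits. Subtracting the control therefore gives zero for both incapable and masked strains, and both can thrive on glucose.

To separate them, repeat with yeast-Casitone medium alongside, comparing residual 2′-FL with uninoculated tubes. Disappearance with added growth or acid identifies a user. This switch can reveal clostridial consumption, although its generality is unknown.

Masking presupposes that enzyme and sugar can meet. Before testing additional broths, inspect GH95 fucosidase carriers for both a secretion signal and a fucosyllactose transporter, and pursue those having either.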